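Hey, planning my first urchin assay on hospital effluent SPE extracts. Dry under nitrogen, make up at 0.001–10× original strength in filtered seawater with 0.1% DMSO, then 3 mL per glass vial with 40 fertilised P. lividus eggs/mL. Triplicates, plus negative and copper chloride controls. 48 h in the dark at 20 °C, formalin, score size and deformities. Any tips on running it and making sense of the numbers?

Let's follow the extract into the vial. At 10×, our 3 mL holds the extract of 30 mL of effluent with only 3 µL of DMSO. Hydrophobic material can stay on the glass, so we stop the nitrogen just at dryness, dissolve in DMSO first, then add seawater and look for haze. Losses would matter most at the top doses, and our four-log range should still capture the curve.

Could we mistake poor water or solvent effects for toxicity? SPE removes most salts and ammonia, and 0.1% DMSO is normally tolerated, so that is unlikely. We should still match DMSO in the negative control, include an extraction blank, and check pH, salinity and oxygen at the top dose. Formalin and its glassware stay well away from live embryos.

For the run, we want at least about 90% fertilisation, and we dispense promptly from a gently mixed suspension. We fix some eggs at the start for a baseline size, and check that controls are four-armed plutei before fixing at 48 hours. Each vial gives us about 120 embryos, enough to measure the maximum length of about 35 and classify up to 100. We include arrested embryos, since measuring only good plutei hides toxicity. Buffered formalin and prompt scoring protect the calcite skeleton.

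The plan is sound, and we'd expect size to fall and abnormalities to rise with dose if the extract is toxic. We subtract egg diameter from larval length, express that growth relative to the solvent control, and fit growth and percentage abnormal separately against log concentration. We then report EC10 and EC50 as multiples of original strength, so an EC50 of 0.2× means a fivefold dilution halves growth, or five toxic units. Copper checks the batch's sensitivity. These numbers describe the recovered organic chemicals, so whole-effluent toxicity may differ.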